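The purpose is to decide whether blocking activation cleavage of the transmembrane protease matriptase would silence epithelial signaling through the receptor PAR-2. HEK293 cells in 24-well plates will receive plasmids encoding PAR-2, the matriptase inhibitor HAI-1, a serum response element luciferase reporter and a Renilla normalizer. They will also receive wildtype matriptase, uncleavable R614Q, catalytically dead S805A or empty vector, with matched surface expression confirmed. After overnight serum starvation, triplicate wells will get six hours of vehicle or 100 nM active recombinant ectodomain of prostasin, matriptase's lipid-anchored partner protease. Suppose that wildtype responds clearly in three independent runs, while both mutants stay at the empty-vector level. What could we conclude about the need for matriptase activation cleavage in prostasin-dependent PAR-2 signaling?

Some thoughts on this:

A silent mutant might simply have failed to reach the membrane, but your matched surface expression removes that explanation. Direct cleavage of PAR-2 by the added protease is covered by the empty-vector wells, and a clear wildtype response in three runs shows that six hours is enough and that HAI-1 has not smothered the system. The S805A result would also tie the response to matriptase's catalytic serine.

R614Q is harder to interpret, because uncleavable does not mean inactive. Matriptase's zymogen has unusually high intrinsic activity and can activate prostasin. In epithelia the two proteins share a membrane and form a reciprocal activation complex, whereas you are supplying prostasin already active and without its anchor.

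How much could that change? At 100 nM there are about 60 molecules per cubic micrometre, so a layer 10 nanometres deep over the cell holds about 0.6 per square micrometre. An illustrative 100,000 anchored molecules on 1,000 square micrometres of membrane would give 100 per square micrometre, equivalent to about 17 micromolar. That is over a hundredfold higher, before counting favourable orientation. An interaction with a 5 micromolar dissociation constant would be about 2% occupied in your assay, but nearly 80% occupied with anchored prostasin. Brief encounters could suffice to cleave wildtype matriptase and trigger further autoactivation, while a zymogen route needing sustained partnership would go unseen.

You could therefore conclude that activation cleavage is needed for the response to soluble prostasin in these cells, but not that blocking it would silence epithelial signaling. I am confident of that limit, and consider signaling through the zymogen a substantial risk. Before deciding, repeat the comparison of all four conditions with coexpressed full-length, anchored prostasin. If R614Q then signals above both S805A and empty vector, cleavage is dispensable in that arrangement.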